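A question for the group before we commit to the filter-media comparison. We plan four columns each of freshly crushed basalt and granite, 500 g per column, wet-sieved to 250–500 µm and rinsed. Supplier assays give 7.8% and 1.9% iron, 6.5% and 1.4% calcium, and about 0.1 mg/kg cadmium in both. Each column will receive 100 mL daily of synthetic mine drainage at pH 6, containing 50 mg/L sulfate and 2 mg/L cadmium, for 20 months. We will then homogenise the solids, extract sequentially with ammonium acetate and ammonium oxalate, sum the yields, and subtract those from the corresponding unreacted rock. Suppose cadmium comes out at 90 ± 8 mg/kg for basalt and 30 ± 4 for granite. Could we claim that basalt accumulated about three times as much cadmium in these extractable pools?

The proposed values fit the cadmium supply. Over roughly 600 days, each column receives about 120 mg, or 240 mg/kg of rock, so basalt would have retained about 38% and granite about 13% in the extracted pools. Neither figure suggests that the supply capped uptake.

The unreacted rock is an imperfect blank, because it will not have spent 20 months wet. Weathering could open mineral surfaces and make native cadmium more extractable, particularly in basalt, and that gain would be counted as accumulation. For iron or calcium this could be serious. However, both rocks contain only about 0.1 mg/kg cadmium, so even complete release would be negligible against a 60 mg/kg difference. Reacted solids also carry feed solution that the blanks lack, but an assumed 0.3 L/kg of pore water at 2 mg/L contributes just 0.6 mg/kg.

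The rocks might also behave differently during extraction. Calcium from basalt could precipitate as oxalate and carry some cadmium with it. The preceding acetate step should remove much of the readily soluble calcium, and any remaining loss would tend to understate basalt's advantage. Cadmium shifting between the two fractions would leave their sum unchanged, while cadmium resisting both reagents lies outside the claim. Basalt may develop more iron oxide coatings, but that would be a cause of greater uptake rather than an artefact. Homogenising takes care of gradients along the columns.

If the quoted uncertainties are standard deviations among the four columns, they propagate to a ratio of 3.0 ± 0.5, with the mean ratio known somewhat better than that.

Such results would therefore support, with high confidence, the claim that basalt accumulated about three times as much cadmium in these extractable pools under the tested conditions. The comparison can proceed as designed.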